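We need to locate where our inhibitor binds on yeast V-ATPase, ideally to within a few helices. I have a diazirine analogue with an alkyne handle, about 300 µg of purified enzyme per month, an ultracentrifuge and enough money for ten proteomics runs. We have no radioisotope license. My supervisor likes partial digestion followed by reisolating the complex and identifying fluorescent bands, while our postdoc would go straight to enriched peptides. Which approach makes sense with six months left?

I'd go with enriched peptides, after a quick gel experiment to identify the labeled subunit. Partial digestion consumes more enzyme, and the fluorescent bands would still need identifying.

In month one, label 5 to 10 µg per condition at 365 nm, including no UV and a 50-fold excess of parent inhibitor as controls. Confirm that the probe still inhibits, click on a fluorescent azide and look for a competable band. Warm gel samples to 37 °C, since boiling aggregates the membrane subunits.

Then use about 50 µg per MS sample with a cleavable biotin azide. If subunit a or a proteolipid is labeled, include chymotrypsin, because tryptic sites are sparse in the helices. Spend two runs on a pilot, four on duplicates with and without competitor, and reserve four. Give the core the adduct mass remaining after linker cleavage and have them allow it on any residue. One competable peptide meets your resolution goal, even without an assigned residue.

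If you have no modified peptide by month three, switch to your supervisor's approach, which copes better with very hydrophobic fragments. Load the whole digest, though, since your enzyme is already pure and reisolation would lose any labeled pieces the nicked complex sheds in detergent. Use Tricine gels and spend the remaining runs on bands. Either way, leave six weeks to test a few yeast point mutants for altered inhibitor sensitivity.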